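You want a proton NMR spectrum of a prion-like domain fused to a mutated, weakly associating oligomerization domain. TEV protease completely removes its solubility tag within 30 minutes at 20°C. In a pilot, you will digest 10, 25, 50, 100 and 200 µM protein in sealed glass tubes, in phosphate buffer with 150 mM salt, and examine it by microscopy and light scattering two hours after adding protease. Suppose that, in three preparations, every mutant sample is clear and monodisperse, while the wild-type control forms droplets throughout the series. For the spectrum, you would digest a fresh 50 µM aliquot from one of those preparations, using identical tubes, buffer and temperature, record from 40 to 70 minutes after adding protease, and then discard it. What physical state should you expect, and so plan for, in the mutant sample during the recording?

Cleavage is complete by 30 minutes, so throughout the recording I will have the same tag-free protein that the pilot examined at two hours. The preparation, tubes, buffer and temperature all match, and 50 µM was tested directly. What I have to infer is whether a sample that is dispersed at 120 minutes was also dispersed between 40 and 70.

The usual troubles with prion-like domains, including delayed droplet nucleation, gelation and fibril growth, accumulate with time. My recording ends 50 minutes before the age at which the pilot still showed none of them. Because nucleation can be delayed, those clear tubes do not tell me where the phase boundary lies, and some might form droplets if left overnight. What they show is that nothing detectable has developed by two hours, even at four times my concentration, so a small pipetting error should not bring condensation into my recording. The wild-type droplets confirm that the methods would have detected it.

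Could droplets appear early and dissolve before the inspection? That would need something to keep changing after cleavage in a direction that restores solubility, and a sealed, buffered tube at constant temperature offers no obvious candidate. A sample that is clear and monodisperse at 120 minutes, in three preparations, was very probably so throughout the preceding hour and a half.

I therefore expect a clear, dispersed solution during the measurement, although weak association may broaden some lines. Whether it would stay that way indefinitely does not matter for an aliquot discarded at 70 minutes. I will digest the fresh 50 µM sample and record an ordinary solution proton spectrum as planned.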